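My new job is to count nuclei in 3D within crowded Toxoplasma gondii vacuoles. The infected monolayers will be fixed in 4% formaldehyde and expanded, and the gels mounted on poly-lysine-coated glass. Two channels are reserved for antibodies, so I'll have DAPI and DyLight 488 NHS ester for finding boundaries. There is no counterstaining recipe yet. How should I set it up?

Gel drift would be anyone's first worry, but the coated glass should hold things still. What I haven't settled is how to make a stain that labels nearly everything show edges in particular. Contrast from such stains can change with the carrier solution, so I shouldn't pick that by habit.

My habit would be plain PBS, to spare the ester from competing amines. I suspect that would give handsome organelles and poor borders, leaving me to undercount touching nuclei.

In Plasmodium falciparum gels, PBS favours protein-dense structures, while 3% BSA in the dye solution outlines red cell, parasite and nuclear membranes. With the mechanism unknown, that's only a lead for Toxoplasma. I'll stain two pieces of one gel at 10 µg/mL for 2.5 hours, one in each diluent, and judge boundary contrast rather than brightness. If BSA gives nuclear rims, I'll subtract that channel from DAPI, build surfaces, and check them against manual counts before processing the rest.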